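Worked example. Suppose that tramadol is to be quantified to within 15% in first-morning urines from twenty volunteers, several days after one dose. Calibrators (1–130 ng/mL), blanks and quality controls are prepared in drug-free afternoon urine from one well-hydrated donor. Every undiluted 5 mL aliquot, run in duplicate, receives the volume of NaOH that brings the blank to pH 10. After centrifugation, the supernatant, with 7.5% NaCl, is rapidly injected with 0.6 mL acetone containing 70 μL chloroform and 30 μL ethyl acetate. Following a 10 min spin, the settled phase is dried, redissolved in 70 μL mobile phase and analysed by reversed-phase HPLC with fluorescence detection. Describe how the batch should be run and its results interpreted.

Calibration in urine corrects for incomplete extraction only if calibrators and samples give the same recovery. Here they receive the same amount of NaOH, which does not give them the same pH. Dilute afternoon urine needs little base, whereas first-morning urine is usually more acidic and can contain several times as much phosphate and ammonium. A dose that takes the blank to pH 10 could leave many samples at roughly pH 7 to 9.

Tramadol has a pKa near 9.4 and extracts mainly as the neutral base. That form makes up about 80% at pH 10, 28% at pH 9, 4% at pH 8 and 0.4% at pH 7. Strong partitioning into chloroform cushions a small shortfall, but with at most 100 μL of extractant for 5 mL of urine, a shortfall of two units can readily cost more than 15%. The quality controls will still pass because they share the calibrators' urine, and duplicates will agree because they share the same error.

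Other urinary constituents could also alter the settled phase or fluoresce near tramadol. The added salt largely evens out ionic strength, and chromatography with fluorescence detection is fairly selective, so these effects are probably smaller, although interference could matter near 1 ng/mL.

As written, the batch will underestimate tramadol by a donor-dependent amount, and some positive urines may appear to be below the quantification limit. Each aliquot should instead be titrated to a measured pH of 10 with concentrated NaOH, with the added volume recorded and the pH rechecked after clearing. An internal standard of similar pKa and lipophilicity should be added beforehand. Several individual first-morning urines, including the most concentrated, should show spike recoveries of 85–115%, and drug-free morning urines should show no interfering peak. Samples already processed with the fixed dose need re-extraction before concentrations or negatives are reported.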